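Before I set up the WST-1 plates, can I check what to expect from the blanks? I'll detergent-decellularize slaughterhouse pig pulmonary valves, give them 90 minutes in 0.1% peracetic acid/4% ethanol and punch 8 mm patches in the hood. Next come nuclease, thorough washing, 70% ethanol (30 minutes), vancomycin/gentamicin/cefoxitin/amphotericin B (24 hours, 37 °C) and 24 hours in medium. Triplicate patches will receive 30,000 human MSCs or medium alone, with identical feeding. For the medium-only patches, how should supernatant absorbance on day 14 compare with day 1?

WST-1 colour needs something to reduce the tetrazolium, and no pig cells should remain metabolically active after your processing. The main way a blank could climb is through surviving slaughterhouse bacteria or fungi, which also reduce the dye. They would have to withstand detergent, peracetic acid, 70% ethanol and a broad antibacterial and antifungal cocktail, with the last two applied after punching. Spores can survive ethanol and antibiotics, but peracetic acid attacks them, and these tissues are fairly thin. Growth is therefore unlikely, and would probably appear as an isolated high, cloudy well.

Residual reagents could also shift the early reading, but thorough washing and two day-long soaks should leave too little to matter. The matrix itself should add only a small background, with no reason to increase.

I would expect day 14 absorbance to be low and about the same as day 1, close to medium plus WST-1 without a patch. With fresh reagent and the same incubation time at each reading, colour will not accumulate across the fortnight. Go ahead as planned and subtract each day's medium-only patch value from that day's seeded patches.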